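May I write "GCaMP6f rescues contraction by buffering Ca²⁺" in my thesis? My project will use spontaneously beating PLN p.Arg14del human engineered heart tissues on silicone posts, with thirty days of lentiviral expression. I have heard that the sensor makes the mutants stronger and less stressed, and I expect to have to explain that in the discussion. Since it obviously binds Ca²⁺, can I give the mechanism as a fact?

You can state the partial rescue as a fact, but the mechanism needs a "probably". The sensor raises mutant force relative to empty virus and lowers several markers of metabolic and ER stress. Buffering is the likely explanation, although binding Ca²⁺ doesn't by itself prove it.

Parvalbumin, an unrelated buffer, offers only partial support. It relieves some stress markers without clearly improving force. That might be because much of it sits in the nucleus, or it might mean that GCaMP does something besides buffering.

Your design is the same whatever the cause. Transducing everything would understate the disease, so keep untransduced and sensor arms for both genotypes in every batch. Compare them on one rig with matched age, pacing and external Ca²⁺. Take the stress markers and the force deficit, one minus the ratio of mutant to control mean force, from the untransduced arms.

For the thesis, write: "Sustained GCaMP6f expression partly rescues these mutant tissues, probably by buffering Ca²⁺, so disease severity is assessed in sensor-free tissues."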